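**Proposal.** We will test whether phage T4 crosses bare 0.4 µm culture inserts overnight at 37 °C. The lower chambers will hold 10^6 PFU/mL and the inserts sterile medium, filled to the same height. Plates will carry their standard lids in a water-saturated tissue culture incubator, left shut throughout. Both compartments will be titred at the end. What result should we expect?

**Review.** Some will worry about phage decaying overnight, but you are comparing two final titres, so decay won't be mistaken for a barrier.

I did pause over the unsealed, membrane-bottomed wells. Filter plates resting on a sample lose liquid and recover phage poorly under loose lids, which is why they need adhesive PCR film. The probable causes are evaporation, which requires air that can take up water, and drainage, which requires a difference in level. Your air is saturated and your levels match. These are the ordinary conditions in which lidded inserts hold their volume overnight.

Go ahead with the standard lids, and divide the insert titre by the lower chamber's. If T4 crosses freely, the ratio should rise towards one, though diffusion may not get it there in a night. With no host to amplify the phage, expect nothing above one beyond counting error.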